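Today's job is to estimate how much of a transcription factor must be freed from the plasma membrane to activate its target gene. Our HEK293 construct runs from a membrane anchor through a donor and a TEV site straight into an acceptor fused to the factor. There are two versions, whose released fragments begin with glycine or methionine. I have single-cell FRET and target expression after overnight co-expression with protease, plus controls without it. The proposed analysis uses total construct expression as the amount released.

My activation threshold depends on how much was really cut. The site abuts a folded acceptor, so most of the glycine version could still be tethered. Methionine at that P1′ position could leave nearly all of it tethered, whatever its tolerance in vitro. I could end up calling a potent factor weak.

I'll first calculate R = E(with protease)/E(without protease), using FRET efficiencies corrected for bleed-through and direct excitation. The amount cut is roughly total construct times (1 − R). If R is scattered and keeps falling in a protease titration, cleavage is unfinished. I also need the calibrated donor-to-acceptor ratio, since a rise above one suggests that released material is disappearing.

If release is poor, I'll keep glycine and put a charged spacer of about ten residues after the site. That should allow nearly full cleavage and may preserve the fragment, although the evidence covers only a few simpler reporters. I'll fit the threshold once modest protease gives uniformly near-zero R and a ratio close to one.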